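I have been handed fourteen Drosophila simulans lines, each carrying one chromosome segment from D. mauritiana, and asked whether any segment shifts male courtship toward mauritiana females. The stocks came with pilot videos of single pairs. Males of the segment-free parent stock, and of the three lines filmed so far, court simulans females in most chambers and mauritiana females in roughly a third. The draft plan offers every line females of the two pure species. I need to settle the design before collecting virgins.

I will split each line's males evenly between pure mauritiana and pure simulans females and compare the two targets within that line, as drafted.

I would change the target if these males almost never courted donor females. Rejection that strong can rest on several redundant cues, so a segment could alter the response to one and still leave courtship at zero. F1 females, with weaker donor cues, can then expose the shift. But my pilot males already court mauritiana females about a third of the time. That target is disfavored and has room to move, so breeding hybrids would add a generation of work for no clear gain.

First I will run pure mauritiana males with both targets. They should reverse the ranking if this assay measures a species difference in preference.

Then I will film single pairs for 30 minutes and count a male as courting if he courts in at least three of those minutes. With this many lines, roughly 80 males per target per line gives about 80% power for a gap of 25 to 30 percentage points.

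For each line, I will calculate the fraction courting mauritiana females minus the fraction courting simulans females. I will apply Fisher's exact test to the counts, use Holm correction across the fourteen lines, and look for positive differences. The other lines will be my reference, because carrying a segment or marker might lower courtship generally and make an ordinary line look shifted against the parent stock.

I will retest any hit with fresh males. If there is a candidate donor pheromone, I will also compare simulans females perfumed with it against females given solvent alone. A negative line will not exclude its region, since I could miss small effects or alleles that need partners elsewhere.

I can start collecting virgins of the two pure species.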